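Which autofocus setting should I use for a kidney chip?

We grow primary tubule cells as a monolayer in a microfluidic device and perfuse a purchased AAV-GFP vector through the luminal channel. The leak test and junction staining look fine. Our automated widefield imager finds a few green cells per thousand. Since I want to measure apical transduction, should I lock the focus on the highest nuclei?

Best answer: That would favor any unpolarized cells stuck on the epithelium, which can be easier to transduce and escape your quality checks. Widefield images cannot reliably separate them.

Take confocal stacks with nuclear, ZO-1 and outline stains, and reslice every green cell in XZ and YZ. Score cells joined into the junctional network against all cells in that network, and report those above it separately. Some upper cells may have been ejected after transduction, so examine vector-free chips, earlier times and the luminal outflow before writing them off.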